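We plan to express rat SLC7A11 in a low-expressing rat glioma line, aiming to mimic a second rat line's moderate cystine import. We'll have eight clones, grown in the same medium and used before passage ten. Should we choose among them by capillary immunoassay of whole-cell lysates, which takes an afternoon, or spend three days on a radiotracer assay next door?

Your choice turns on whether a molecule that is present also gets what it needs to function. Where others want the same binding partner, it may not. A poorly seated primer on a viral RNA polymerase can stop working when one more nucleotide is supplied, probably because that nucleotide wins the active site, although the tube holds as much primer as before.

Your added transporter needs SLC3A2 to reach the surface, and other transporters have a claim on it already. A lysate measurement, however precise, includes stranded protein, so it could steer you to a clone that imports too little.

Take the three days. In human cancer lines, added SLC7A11 tends to deliver less uptake per unit of protein than endogenous SLC7A11, even at moderate expression, probably owing to that rivalry. The tracer assay should reveal whether rat cells follow suit. Include clones expressing clearly more than the reference, and test them beside it and the parent, using 5 µM cystine within the linear time range. Choose by background-corrected uptake per cell, even if that clone's protein signal looks too high.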